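**Interpreting a silent tracer**

A frog egg making an algal proton pump may give no current under light, simply because a tag is joined to the pump's end. Even a small tag can do this, possibly by obstructing the pump or its journey to the membrane. The general difficulty is that failure of a labelled molecule gets blamed on the original.

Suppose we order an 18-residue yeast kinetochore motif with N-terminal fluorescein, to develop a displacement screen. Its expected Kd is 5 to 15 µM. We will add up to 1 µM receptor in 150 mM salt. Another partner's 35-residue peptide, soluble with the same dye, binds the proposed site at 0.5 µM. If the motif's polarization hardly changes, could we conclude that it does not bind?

That inference rests on a single derivative, and an added group can disable a molecule or change what it clings to. The dyed motif would be our tagged pump, and the flat curve our missing current. Labelling might have made it insoluble, as happens to at least one such motif for unknown reasons. Even if it behaved perfectly, only about 6 to 17% would be bound. We could discard a real interaction.

The pump can be tested bare because current needs no label. Polarization does need one, but it can sit on a tighter ligand of the same site.

1. Use the fluorescent 35-residue peptide as tracer, and order the motif unlabelled.
2. Check tracer solubility and measure its Kd.
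3. With 0.1 µM tracer, set receptor to Kd plus 0.05 µM.
4. Titrate the motif to twenty times its expected inhibition constant, here up to 300 µM.
5. If polarization falls sigmoidally toward the free value, adopt the motif as the displacement control.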